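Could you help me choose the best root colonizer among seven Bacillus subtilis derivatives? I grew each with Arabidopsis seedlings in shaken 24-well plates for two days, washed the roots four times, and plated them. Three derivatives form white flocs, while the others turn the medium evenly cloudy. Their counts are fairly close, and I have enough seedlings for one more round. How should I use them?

Use them to measure spread to a fresh root as well. Your floc formers may build thick biofilms that mostly shear off during four washes, so repeating that protocol could keep hiding your best strain.

Colonize twelve seedlings per derivative for 48 hours, plus spares. Give each just two slow dips in fresh medium, leaving attached flocs alone. Photograph the spares before and after dipping.

Harvest six immediately. Place each of the other six beside a sterile seedling in fresh medium with no further inoculum. After 48 hours at 90 rpm, dip and harvest the new root.

Vortex every harvested root with glass sand in 1 mL saline for five minutes, confirm dispersal microscopically, and plate. Rank mean log colony-forming units per millimeter separately for the two sets.

If the rankings conflict and your photographs show heavy losses, favor the best spreader and regard the immediate counts as minimums. Test your choice in pots, since neither ranking is known to predict performance in soil.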